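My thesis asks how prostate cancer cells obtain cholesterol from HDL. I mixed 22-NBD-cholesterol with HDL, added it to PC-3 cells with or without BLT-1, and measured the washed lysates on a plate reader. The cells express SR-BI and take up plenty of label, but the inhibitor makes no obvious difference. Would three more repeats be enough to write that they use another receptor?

That conclusion would assume the label arrived on HDL, which it may not have. The NBD probe barely associates with lipoproteins and can conceal SR-BI activity regardless of repeat number. In Caco-2 cells fed micelles, it reads about the same with BLT-1 as without, although 21-methylpyrenyl-cholesterol uptake shrinks by more than 60%.

Label HDL and LDL with the pyrene probe, then pilot 10 µM BLT-1 against vehicle, keeping NBD alongside. In PC-3, expect pyrene delivery from HDL to roughly halve and delivery from LDL to be spared. Plan repeats from the effect and variance you obtain.

Also compare serum, recombinant albumin and carrier-free medium. If albumin mimics serum, suspect nonspecific entry. Don't pick the brightest condition, because even pyrene enters nonspecifically without a carrier.

These expectations rest on little evidence, and not all groups agree, so verify them in your culture. In particular, NBD uptake can be reduced by SR-BI deletion in mouse macrophages or high-dose ezetimibe in Caco-2. Try ezetimibe and SR-BI or NPC1L1 knockdown before describing it as passive.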